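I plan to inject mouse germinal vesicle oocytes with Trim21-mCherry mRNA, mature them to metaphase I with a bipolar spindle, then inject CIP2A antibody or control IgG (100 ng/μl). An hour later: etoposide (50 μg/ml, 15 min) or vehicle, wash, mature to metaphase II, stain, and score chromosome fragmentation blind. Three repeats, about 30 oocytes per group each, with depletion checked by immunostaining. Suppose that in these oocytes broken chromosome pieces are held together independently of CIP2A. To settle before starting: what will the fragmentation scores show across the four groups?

I start with what etoposide does at metaphase I. It breaks chromosomes that are already condensed, and some pieces may come loose by metaphase II. If whatever holds the rest together doesn't need CIP2A, removing CIP2A shouldn't release any more.

Now I imagine getting the wrong answer, with extra fragments after depletion even though the controls looked fine. CIP2A helps organise spindle poles, so could a weakened spindle scatter chromosomes and mimic lost tethering? Here the antibody goes in after a bipolar spindle has formed, which bypasses the main assembly period. Any substantial maintenance defect would appear in the antibody plus vehicle group. To escape that control, it would have to be silent in undamaged oocytes yet pull broken chromosomes apart, and I see little reason to expect that. A faulty spindle would also mostly displace whole chromosomes, which I can distinguish from small fragments by size and, if necessary, a centromere stain.

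The other step those controls can't see is which oocytes reach metaphase II. If damage and depletion together arrested the worst affected ones, I would be scoring a selected group. That would need a marked difference in polar body extrusion between the two etoposide groups, which I can record easily. With tethering intact and the spindle already built, I would expect any delay from damage to affect both about equally.

So I expect little or no fragmentation in either vehicle group, and a higher, probably modest, level in both etoposide groups, with CIP2A antibody and control IgG giving about the same score. With depletion confirmed at the time of damage, that lack of an additional increase is the pattern expected if the pieces are held together independently of CIP2A.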